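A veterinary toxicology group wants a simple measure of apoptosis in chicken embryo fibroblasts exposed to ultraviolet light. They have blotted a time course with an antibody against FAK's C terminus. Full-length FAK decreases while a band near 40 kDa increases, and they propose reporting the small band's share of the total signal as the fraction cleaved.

Let P be the amount of parent and S the amount of small protein. Each changes by production minus removal:

dP/dt = a − (c + d)P

dS/dt = cP + b − eS

Here a and b are synthesis rates, c is the cleavage rate constant, and d and e describe other losses. The term b is needed because an internal promoter produces FRNK, which shares FAK's C terminus.

Raising c lowers P and raises S. Raising b and d together does the same even when c is zero. Therefore S/(P + S) need not measure cleavage, and detecting active caspases does not determine which terms changed.

To separate them, set P to zero, leaving dS/dt = b − eS. Any accumulation now requires synthesis. In practice, disrupt an upstream FAK exon, verify that the parent is absent and the FRNK unit intact, and irradiate again. Support the result with a confirmed caspase block and RT-PCR specific to the FRNK transcript.

Damage induces FRNK in only some cell lines, so test these chicken cells directly. Until then, report the two intensities separately.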